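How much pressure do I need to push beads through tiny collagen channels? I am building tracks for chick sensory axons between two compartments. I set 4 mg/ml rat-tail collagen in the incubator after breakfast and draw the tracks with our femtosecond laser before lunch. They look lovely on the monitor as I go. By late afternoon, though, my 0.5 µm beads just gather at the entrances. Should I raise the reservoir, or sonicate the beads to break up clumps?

Before trying either, change the day you write. Your channels have probably closed. The laser opens them with expanding bubbles, and collagen that set only that morning may be unable to keep the shape afterwards. Gas can linger for a couple of hours, which explains the lovely view on your monitor. Sonicating beads cannot help if there is no lumen.

Make new devices, coating with aminosilane and then glutaraldehyde so the gel stays attached. Set the collagen and leave it under buffer for about 24 hours before it sees the laser. Leaving your already written devices overnight is no substitute.

Retune the dose in the older gel at your track depth, aiming initially for about 8 µm. When no bubbles remain, inspect the cross-sections with confocal reflectance and repeat the bead test. Add neurons last, since cells obstruct bead flow.

Incomplete crosslinking is the suspected cause, but that is unproven, and a day may be longer than necessary. If time matters, try one pattern at several ages and keep the earliest that consistently stays open and perfuses.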